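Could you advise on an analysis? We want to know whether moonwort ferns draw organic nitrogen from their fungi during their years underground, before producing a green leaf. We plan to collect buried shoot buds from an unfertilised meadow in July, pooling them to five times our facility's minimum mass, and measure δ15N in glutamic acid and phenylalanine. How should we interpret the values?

Scarce material is the usual fear, but your pooling covers that. The subtler issue is that these compounds are conventionally read against each other, and a difference cannot reveal which side moved. Immunologists face this when mutant B cells suppress their normal companions, making the mutants' own improvement seem larger. Your companion measurement is phenylalanine. If the fern enriches it, fungal feeding could disappear from view.

Among mycoheterotrophic flowering plants, the little evidence we have shows phenylalanine 11–20‰ above the fungus and glutamic acid roughly level, leaving an autotroph-like difference. I can only suspect this in ferns, so examine each compound independently. Take several autotrophs from replicate 2 × 2 m plots, plus fungal tissue or, as a rough proxy, heavily colonised roots. Look for both compounds to be clearly enriched over the autotrophs, with phenylalanine showing the bigger increase over the fungus.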